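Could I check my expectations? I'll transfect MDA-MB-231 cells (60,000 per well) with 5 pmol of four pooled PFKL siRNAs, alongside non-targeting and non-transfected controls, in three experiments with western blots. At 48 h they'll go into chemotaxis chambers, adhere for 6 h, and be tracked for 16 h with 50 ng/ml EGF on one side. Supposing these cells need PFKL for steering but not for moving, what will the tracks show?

Tracking runs from about 54 to 70 hours after transfection, when siRNA knockdown is usually still strong, and your westerns will show how much PFKL is gone. Both control groups should wander a good deal but drift towards the EGF. A cell that can move but cannot steer will cover a similar distance without that bias.

Could the pool silence something else and change the picture? Each of the four siRNAs makes up only about a quarter of the dose and has its own unintended targets, so those effects are diluted while all four act on PFKL. To alter your prediction, one would still have to hit a motility gene hard enough to slow the cells, and nothing here suggests that. A rescue would help later in attributing a defect to PFKL, but if PFKL is needed for steering, as you suppose, depleting it will impair steering regardless.

So, with the tracks plotted from a common origin, non-targeting and non-transfected cells should look alike, with most endpoints on the EGF side and a positive forward migration index. PFKL-depleted cells should have about the same speed and total path length, but their tracks will fan out in all directions, with roughly half ending on each side and a forward migration index near zero, or just reduced if knockdown is partial.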